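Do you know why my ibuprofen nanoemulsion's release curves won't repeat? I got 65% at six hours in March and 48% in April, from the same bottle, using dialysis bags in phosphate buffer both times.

My best bet is that the emulsion changed during storage, although two runs can't rule out variation in the dialysis. Ibuprofen loaded near its solubility limit can slowly crystallise, especially in the fridge. Crystals can dissolve slowly or settle, leaving less drug in your aliquot than you assumed. Creaming or droplet growth could also lower the apparent release.

Check the bottle first. Examine a drop from the bottom between crossed polarisers, then mix gently, assay total ibuprofen and compare the droplet size with any earlier measurement. Crystals call for a lower loading, around 70 to 80% of solubility in the oil at storage temperature. Larger droplets call for more emulsifier or some long-chain triglyceride to slow ripening. Creaming only needs inversion before sampling.

The next suspect is the buffer, because ibuprofen's solubility and partitioning depend steeply on pH, and the drug itself can acidify weak buffer. Use 50 mM phosphate at pH 7.2 to 7.4, check it before and after the run, and provide enough to dissolve at least three times the dose.

Third is the bag, which often controls the rate more than the droplets do. Keep the membrane lot, soaking, exposed length and fill volume identical. A reasonable setup is 1 to 2 mL in a 12 to 14 kDa bag, submerged in 200 mL at 37 °C and 100 rpm.

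To separate these, run the old bottle, a fresh batch and a plain ibuprofen solution together in triplicate. If fresh gives about 65% and old stays low, it's ageing. If they agree, suspect the method, particularly if replicates scatter. Calculate release against that day's assay, correct for withdrawn samples, and assay the bag contents afterwards, aiming for 90 to 110% total recovery.

If the plain solution escapes almost as slowly as the emulsion, you're mostly measuring the membrane. Try a higher cutoff, or dilute directly into buffer and separate by centrifugal ultrafiltration, checking for filter binding.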